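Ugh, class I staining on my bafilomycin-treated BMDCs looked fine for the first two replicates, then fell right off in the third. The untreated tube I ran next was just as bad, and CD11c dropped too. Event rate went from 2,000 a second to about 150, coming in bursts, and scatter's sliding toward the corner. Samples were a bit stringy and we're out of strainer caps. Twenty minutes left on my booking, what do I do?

That's almost certainly a partial clog, probably from DNA and clumped cells. Stop acquiring and take the tube off now. A stuttering event rate with scatter and both markers falling points to fluidics, so don't restain.

1. Put the samples on ice in the dark. Glance at the sheath and waste levels, and check the tube for cracks or a poor seal, which can look similar.
2. Spend about seven minutes clearing it. Prime or backflush twice with no sample loaded, then run 10% bleach or the facility's cleaner on high for three minutes, followed by water for three.
3. While that runs, borrow a 35 to 70 µm cell strainer or nylon mesh. Dilute the samples two to threefold in cold buffer with 2 mM EDTA, pipette gently and filter. If there's no mesh, let clumps settle for two minutes and move the upper suspension to a new tube, avoiding the strings.
4. Run beads or a filtered leftover from a good replicate for 30 seconds. You want a steady rate, with scatter and fluorescence back where they were. Leave the voltages alone so that the replicates stay comparable.
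5. If it's recovered, rerun the third treated replicate and its untreated control first, at the original flow rate, watching scatter against time. Keep the last three minutes for cleaning.

If it hasn't cleared with ten minutes to go, call the facility staff and warn the next user. Stained cells will keep a few hours on ice. For tomorrow, fix in 1 to 2% paraformaldehyde for 15 minutes, wash and refrigerate in the dark. Fix treated and control tubes together, since fixation can shift intensity.

Exclude the two bad files, and check the first two replicates' time plots before trusting them. Next time, give the cells 10 to 15 minutes with 50 to 100 µg/ml DNase I in medium containing magnesium and calcium, before any EDTA, and filter just before running.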